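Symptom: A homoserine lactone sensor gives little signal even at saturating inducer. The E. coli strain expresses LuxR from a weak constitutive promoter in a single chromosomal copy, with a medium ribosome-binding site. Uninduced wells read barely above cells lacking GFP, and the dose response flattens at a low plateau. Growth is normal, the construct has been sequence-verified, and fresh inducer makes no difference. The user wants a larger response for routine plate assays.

Likely cause: There may be too little activator to drive the reporter fully.

Poor induction can also come from excess activator, typically when a strong promoter on a high-copy plasmid produces enough to activate without ligand. Drastically weakening translation helps in that setting. This strain has one weakly transcribed gene copy and almost no leak, so that explanation does not fit. Weakening it further would probably cost signal.

Remedy: Increase expression in the ordinary way.

1. Give luxR a stronger ribosome-binding site or a moderately stronger promoter, holding the reporter constant.
2. Run complete inducer titrations of the new and original strains, with a GFP-free control.
3. Compare background-corrected fluorescence per optical density at zero inducer and at the working dose. Treat ratios cautiously when the baseline is near zero.
4. Keep the change if induced signal rises without a disproportionate rise in background.

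If the plateau does not move, activator supply is probably not limiting. Examine reporter translation, promoter strength and copy number next.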